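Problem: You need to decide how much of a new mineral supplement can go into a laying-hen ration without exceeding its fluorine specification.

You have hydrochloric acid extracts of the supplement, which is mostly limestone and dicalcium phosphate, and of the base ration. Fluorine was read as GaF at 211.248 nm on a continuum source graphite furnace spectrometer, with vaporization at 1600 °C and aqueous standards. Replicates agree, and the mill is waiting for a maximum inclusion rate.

Action: Remeasure near 1300 °C before calculating the rate.

Reason: GaF already forms efficiently there, and extra heat promotes interference. At 1600 °C, otherwise harmless calcium can remove about a fifth of the signal, probably as CaF, while overlapping phosphate absorption grows. Replicates share both errors, so the rate could be wrong in either direction. These sizes rest on limited evidence, so check your own recoveries.

Procedure:

1. Use a zirconium-coated platform with excess gallium, palladium–zirconium modifier and sodium acetate. Pyrolyze near 500 °C.
2. Scan vaporization from 1000 to 1600 °C with standards and extracts. Settle just above the temperature of maximum signal, and test recovery with and without calcium and phosphate.
3. Dilute toward 0.1 mg/L fluoride and quantify by standard addition. Dilute further if structured background remains, because spiking cannot correct overlap.
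4. Convert to mg/kg. The maximum supplement fraction is (limit − base)/(supplement − base), where each term is a fluorine content. Leave a margin, since parallel readings can differ by 10%.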